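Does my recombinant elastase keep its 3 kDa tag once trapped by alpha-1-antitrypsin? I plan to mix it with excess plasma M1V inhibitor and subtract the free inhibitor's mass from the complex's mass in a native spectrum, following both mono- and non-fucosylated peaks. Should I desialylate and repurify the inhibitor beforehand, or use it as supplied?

Best answer: Desialylating means testing a stripped-down binding partner, and stripping can silence features that stay behind but relied on the missing pieces. That does happen with M1V. Core fucose normally favours complex formation, apparently through the sialylated ends of the glycan, and after neuraminidase the two forms perform alike.

But this changes peak heights, and your answer comes from peak positions. Both forms still make complexes, and the mass that each gains is that of the elastase, however much complex forms.

So desialylate, and enjoy the simpler spectrum. Match each complex to its own free glycoform, subtract, and see whether the difference fits tagged elastase or a species 3 kDa lighter.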